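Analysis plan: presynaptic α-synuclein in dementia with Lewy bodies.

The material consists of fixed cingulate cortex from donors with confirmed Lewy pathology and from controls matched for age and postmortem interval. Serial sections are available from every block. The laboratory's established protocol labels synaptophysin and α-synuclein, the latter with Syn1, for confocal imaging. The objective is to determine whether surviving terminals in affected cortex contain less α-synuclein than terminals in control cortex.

Every Syn1 measurement will be repeated on adjacent sections with an antibody to C-terminal residues 130–140. Syn1 binds residues 91–99, bordering the fibril core, and could overstate depletion if aggregation conceals that site.

Both series will include synaptophysin, which alone will determine terminal outlines and density. A third series will be used for pSer129, to avoid competition with the C-terminal antibody.

The primary outcome will be background-subtracted intensity, averaged per donor and expressed for each antibody as 100 × (1 − case mean / control mean). A conclusion of depletion will require a decline with both.

Positive fractions will be secondary, because they can diverge widely even when intensity losses are similar. Each antibody's threshold will come from its own negative control, apply to all donors, and be varied in a sensitivity analysis. Dissimilar fractions in control donors will prompt a check of antibody sensitivity.

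Loss confined to Syn1 will be recorded as possible masking, an explanation that remains unproven. Truncation may reduce C-terminal staining, and no claim about solubility will be made without biochemical fractionation.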